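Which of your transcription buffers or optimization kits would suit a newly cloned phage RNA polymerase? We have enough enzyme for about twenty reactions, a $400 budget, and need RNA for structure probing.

I'd skip optimization kits, since T7 formulations may not suit your enzyme, and buy NTPs, RNase inhibitor, DNase and cleanup columns, checking current prices against your $400.

Start with 40 mM buffer, 16 mM magnesium chloride, 2 mM spermidine, 10 mM DTT and 2 mM each NTP, using the enzyme's own promoter.

- Spend four 10 µL reactions comparing MES pH 6.5 and HEPES pH 7.5 at 25 and 37 °C for two hours, since some phage polymerases yield severalfold more near 6.5.
- In the best condition, use four more to test 10 and 24 mM magnesium chloride and 50 and 100 mM potassium glutamate, checking everything for full-length RNA on a urea gel.
- Keep the rest for production. Probing typically needs only 1 to 10 pmol per condition, gel-purified and refolded.

If you only need the RNA, a standard T7 kit and a T7 promoter template are the safer purchase and should fit your budget.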